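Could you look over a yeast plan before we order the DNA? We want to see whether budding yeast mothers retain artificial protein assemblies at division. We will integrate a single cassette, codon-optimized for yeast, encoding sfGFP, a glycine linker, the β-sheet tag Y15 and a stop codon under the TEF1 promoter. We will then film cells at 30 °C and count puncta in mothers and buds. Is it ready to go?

Most people would ask whether a construct borrowed from mammalian work will be translated well, but you have already adapted the codons.

My concern is that the part doing the work is a short peptide with nothing after it. A small module need not behave alike at every position in a chain, and when it underperforms, the fluorescent protein attached to it can go on shining as though all were well.

In mammalian cells, sfGFP that ends in Y15 assembles weakly. Nobody knows why, so for yeast this is only a suspicion. If it carries over, you will have few puncta to follow, and could conclude that yeast clears these assemblies efficiently when they have hardly formed.

I would order start, Y15, short glycine linker, sfGFP, stop as your main construct. Also order sfGFP, linker, Y15, HA, stop, since that trailing epitope restores assembly in mammalian cells. Other tails may not do the same. Compare both with your original at matched expression, alongside untagged sfGFP, using fluorescence anisotropy as well as images. Clustering should lower anisotropy, whereas diffuse cells with an unchanged value would suggest failed assembly.

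Keep sfGFP as the cargo, because its weak dimerization probably helps make visible puncta, and a strictly monomeric replacement could cluster while looking diffuse. Start filming with whichever layout gives both low anisotropy and countable spots.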